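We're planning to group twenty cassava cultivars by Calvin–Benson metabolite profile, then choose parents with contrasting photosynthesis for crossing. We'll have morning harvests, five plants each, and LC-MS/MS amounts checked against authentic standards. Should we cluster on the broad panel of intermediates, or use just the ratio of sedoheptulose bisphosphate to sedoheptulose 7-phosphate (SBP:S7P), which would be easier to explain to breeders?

Best answer: Consider how much you'd be staking on one signal meaning what its name says. A detector adds together whatever it can't tell apart, so material with no role in the process can swell the figure. Mouse researchers run into this when qPCR suggests that a transgene is widely expressed in the thymus, possibly because RNA from the opposite strand is counted along with the real message.

Your vulnerable signal is SBP. In cassava, something like half of it remains unlabelled after an hour in ¹³CO₂. Nobody knows whether that is an inactive pool or another compound that looks identical, and your standards won't flag either. It inflates SBP:S7P, and since variation among cultivars is untested, you can't assume that it cancels. You might choose parents that differ only in the inert material.

Take the broad panel and cluster it twice, once with SBP and once without it or any ratio containing it. Choose parents whose contrast holds both times. If an attractive pair separates only through SBP, label both cultivars with ¹³CO₂, sampling up to sixty minutes, and measure the fraction carrying label at the plateau. Don't simply halve everyone's value. Count that pair as contrasting only if the amounts that label still differ.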